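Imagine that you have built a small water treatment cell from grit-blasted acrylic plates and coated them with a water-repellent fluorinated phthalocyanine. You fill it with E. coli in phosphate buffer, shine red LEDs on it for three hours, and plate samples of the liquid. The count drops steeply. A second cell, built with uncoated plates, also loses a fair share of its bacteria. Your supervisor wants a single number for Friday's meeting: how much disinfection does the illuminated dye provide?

Most of you would subtract the uncoated result. But what do the bacteria touch in the working cell? They touch the coating. Rough acrylic can collect cells, and a fluorinated layer can nearly eliminate that loss, even though you might expect something hydrophobic to be stickier. You would then be subtracting a background that your reactor does not have.

So the control you need most is the coated cell in the dark. Run coated and bare plates, each lit and dark, at least in triplicate. Match roughness, spacing, aeration, temperature and sampling times. For every run, calculate L = log10(initial count / final count).

Look at the bare pair first. Similar losses point to the plates themselves, while extra loss under the LEDs indicates damage from light or heat. Then compare each surface with itself:

Effect = [L(coated, lit) − L(coated, dark)] − [L(bare, lit) − L(bare, dark)].

This assumes that the losses act independently. If the coated dark loss is negligible and the bare runs agree, credit essentially the whole reduction to photosensitization and report the bare loss separately. Wrongly subtracting a loss of half the cells would cost you 0.3 log.

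Next, ask whether the rate makes sense. Singlet oxygen travels less than about 200 nm in water, so cells must come close, although they need not stay attached. Compare your plate spacing with √(2Dt). With a passive diffusivity of 5 × 10⁻¹³ m²/s, three hours gives roughly 100 µm, so millimetre gaps can disinfect slowly. Check for leaching, too, by soaking coated plates in buffer and illuminating that buffer with uric acid as a probe.

The evidence for reduced adhesion is narrow, resting on liquid counts for one strain and one coating in buffer. Always measure your own coated dark loss. If it is substantial, or you must exclude light-induced attachment, recover and plate the attached cells and compare total survivors.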